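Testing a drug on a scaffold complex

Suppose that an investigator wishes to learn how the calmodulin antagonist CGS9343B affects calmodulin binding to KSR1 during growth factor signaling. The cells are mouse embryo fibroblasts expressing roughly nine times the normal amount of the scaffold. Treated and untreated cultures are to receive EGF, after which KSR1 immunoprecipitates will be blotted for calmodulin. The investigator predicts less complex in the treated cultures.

The treated cultures will in fact yield far more. EGF eliminates nearly all recoverable complex in about a minute, and the antagonist prevents this loss without altering binding at rest. A comparison restricted to stimulated cultures therefore makes preserved binding look like increased binding. One restricted to resting cultures misses the effect entirely.

The correct design has four conditions. Cultures receive vehicle or 40 μM CGS9343B throughout a 16-hour serum starvation, and each group is collected with and without a 10-minute exposure to 100 ng/ml EGF. All four are processed together, with an IgG control, on at least three independent occasions. Lysis and wash buffers must contain 1 mM calcium, because chelation with EGTA abolishes the interaction and conceals any drug effect.

Let R be the calmodulin signal divided by the precipitated KSR1 signal, scaled so that resting vehicle equals 1. The difference R(stimulated) − R(resting) is then taken separately for each treatment. Values near −1 for vehicle and 0 for drug, with matching resting levels, establish that the antagonist prevents the loss caused by EGF.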